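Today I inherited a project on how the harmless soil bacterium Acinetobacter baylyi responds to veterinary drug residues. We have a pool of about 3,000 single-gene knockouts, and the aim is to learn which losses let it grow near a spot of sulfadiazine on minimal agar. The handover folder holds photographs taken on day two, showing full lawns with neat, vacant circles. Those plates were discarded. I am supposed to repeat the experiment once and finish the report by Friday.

If I copy the old schedule, I may just reproduce a false negative. Sulfadiazine is a sulfonamide, and in E. coli, mutants resistant to this class can be held back so much inside the zone that they need about a week to appear. Two days is enough for other classes there, which makes the habit easy to carry over. The photographs show that cells far from the drug had grown, and little else. Healthy growth of the knockouts on plain agar would not settle it either.

The seven-day figure comes from one species on one medium, and the shortest adequate wait is unknown. I will have to find my own endpoint, so Friday's report will say "inconclusive, still incubating".

I will spread about ten million cells per 10 cm plate. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). Assuming a band near 200 mm², I get (10,000,000 / 3,000) × (200 / 7,850), or about 85.

Parent-only plates will get the same spot and the same time, so that I can recognise spontaneous mutants and growth due to fading inhibition. I will keep all the plates humid.

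The essential change is to photograph at 48 hours and carry on, counting daily for at least a week. I will subtract the parent count from the library count and score when that excess levels off. If it is still climbing on day seven, I will wait longer.

Then I will sequence up to about 48 colonies per plate, accepting genes seen in two or more separate colonies. Each candidate gets mixed 1:500 with the parent and retested with the same long incubation. Finding it in three or four of four zone colonies will convince me.

If nothing ever appears, I can only write that I detected no resistance under these conditions. Tiny effects, essential genes and deletions that disrupt neighbours could still escape me.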